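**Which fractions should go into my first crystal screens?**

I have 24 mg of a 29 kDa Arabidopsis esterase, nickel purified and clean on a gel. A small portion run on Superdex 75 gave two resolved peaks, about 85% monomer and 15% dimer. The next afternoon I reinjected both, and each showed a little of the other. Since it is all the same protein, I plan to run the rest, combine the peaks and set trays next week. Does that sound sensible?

**Best answer**

Merging the peaks, or keeping only the larger, is the usual choice, but it could cost you the only sample that crystallizes. Resolved peaks mean exchange is slow, so fresh pools enter drops as different samples. Your dimer may also become the major species after a few cold days.

Hold 8 to 12 mg at 4 °C and several mg/mL, because dilution favours monomer. Fractionate the rest, discard the valley and set trays immediately.

Inject the reserve daily for at least three days at constant volume and concentration, tracking dimer area divided by total monomer and dimer area. Use reducing and nonreducing gels to check for clipping and disulfides. Fractionate when the value levels off, or sooner if void material grows or recovery falls.

Have plates waiting, and screen the dimer straight away with the monomer's conditions, mass concentration and temperature. A pool refrigerated until next week may no longer crystallize, so flash-freeze leftovers at once and check a thawed aliquot on the column.

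The evidence for this is thin, and either species could win, so screen both.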